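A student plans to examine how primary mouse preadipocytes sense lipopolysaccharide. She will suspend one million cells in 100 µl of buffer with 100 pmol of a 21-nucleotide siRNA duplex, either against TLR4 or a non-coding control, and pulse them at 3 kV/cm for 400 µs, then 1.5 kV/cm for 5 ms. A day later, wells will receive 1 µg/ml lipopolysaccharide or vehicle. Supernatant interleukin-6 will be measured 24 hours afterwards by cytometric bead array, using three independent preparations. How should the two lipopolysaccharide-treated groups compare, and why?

During the first pulse, a preadipocyte's membrane becomes permeable, and the longer pulse helps drive in siRNA from a 1 µM solution. Surviving cells reseal within minutes and reattach over several hours, while the guide strand begins directing cleavage of TLR4 mRNA. Pulse stress may release some interleukin-6, but both groups experience it, it should largely subside within a day, and the vehicle wells measure what remains.

One concern is that the TLR4 duplex could impair signalling or secretion nonspecifically. A 21-nucleotide duplex is too short to activate PKR efficiently, and electroporation largely bypasses the endosomal RNA sensors. The control also imposes the same RNA load. A sequence-specific off-target effect remains possible, but it would have to strongly suppress viability or a limiting component of this pathway to rival loss of the receptor itself. Nothing here suggests that.

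Timing also matters, because the cell meets lipopolysaccharide with whatever receptor protein remains at 24 hours. The message should fall within hours, leaving much of a day for receptor turnover, and silencing should persist through the collection period. Residual receptors will be strongly stimulated at 1 µg/ml, and lipoprotein contaminants in a standard preparation could add some TLR2 signalling. These effects are more likely to leave a residual response than to erase the difference, since interleukin-6 accumulates over a further day in which receptor replacement is suppressed.

The TLR4 siRNA group should therefore secrete clearly less interleukin-6 than the lipopolysaccharide-treated control siRNA group, while probably remaining above vehicle. Preadipocytes sense lipopolysaccharide mainly through TLR4 and MD-2, so fewer receptors mean weaker NF-κB and MAP kinase activation and less interleukin-6 production. A preserved response to TNF would provide additional evidence of specificity, but the planned comparison is sound.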